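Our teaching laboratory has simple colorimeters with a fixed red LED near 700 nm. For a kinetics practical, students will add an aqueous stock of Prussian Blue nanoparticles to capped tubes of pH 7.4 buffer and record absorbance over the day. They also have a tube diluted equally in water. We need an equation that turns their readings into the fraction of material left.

Begin with the Beer–Lambert law. Blank-corrected absorbance is A = ε × l × c, where l is the path length, c is the concentration of intact material, and ε is its absorptivity.

For these particles, ε depends on pH. Entering pH 7.4 buffer reversibly blue-shifts and weakens the band in seconds, while c falls over hours. Dividing by the water tube combines both effects:

A(buffer, t) / A(water) = [ε(buffer) / ε(water)] × c(t) / c(0).

The bracket is roughly 0.8, so undamaged particles seem a fifth gone. That value is known for only one formulation, so it should be cancelled instead of assumed.

Just after mixing, ε has already changed but c has barely moved. Therefore:

A(buffer, t) / A(buffer, 0) ≈ c(t) / c(0).

Students should zero on plain buffer, mix in the stock, read within a minute, and divide that tube's later readings by this first one. If early readings fall rapidly, they should extrapolate back to mixing. The cancellation requires the same colorimeter, a steady pH and a steady temperature.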